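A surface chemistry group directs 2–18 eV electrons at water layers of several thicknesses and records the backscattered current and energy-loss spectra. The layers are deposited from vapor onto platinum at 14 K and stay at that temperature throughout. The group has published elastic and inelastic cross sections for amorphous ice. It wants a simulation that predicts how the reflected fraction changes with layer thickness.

The usual approach takes the ice cross sections and scatters isotropically, and its flaw appears when it is carried over to liquid water. There, directions randomize too slowly and thermalization distances come out too long, especially below 20 eV. Rescaling cannot fix all energies, so one needs liquid-derived mean free paths with matching angular distributions, checked against photoinjection and radiolysis distances.

Water deposited at 14 K, however, is amorphous ice. The tables describe this material and this kind of measurement, so the usual approach applies. It follows from how the data arise.

1. An electron crossing a distance ds collides with probability nσ_tot ds, where n is the film's molecular density and σ_tot sums all channels. Its chance of flying a distance s untouched is therefore exp(−nσ_tot s).
2. Inverting that expression gives the flight length s = −ln(u)/(nσ_tot), with u uniform between zero and one.
3. Channels compete in proportion to their rates, so choose channel i with probability σ_i/σ_tot.
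4. Backscattering barely registers small deflections. The elastic value extracted from it thus acts as a momentum-transfer cross section, σ_el(1 − ⟨cos θ⟩). Isotropic scattering has ⟨cos θ⟩ = 0 and preserves that value, so draw cos θ uniformly from −1 to 1, with a uniform azimuth.
5. For an inelastic event, subtract the energy lost, apply that channel's deflection, and update the cross sections.
6. Continue until the electron escapes over the surface barrier, reaches the platinum or is trapped. Allow for reflection at both boundaries, and divide the number returning to vacuum by the number launched.

Run this with the ice values unscaled. Results on these datasets are mixed between labs, and the tables rest on a one-dimensional analysis, so check the predictions against the measured thickness series.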